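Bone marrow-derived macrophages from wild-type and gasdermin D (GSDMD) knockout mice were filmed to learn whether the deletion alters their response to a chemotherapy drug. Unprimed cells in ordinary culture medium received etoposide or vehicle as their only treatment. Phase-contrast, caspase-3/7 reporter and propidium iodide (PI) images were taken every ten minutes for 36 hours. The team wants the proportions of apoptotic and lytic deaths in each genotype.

**Rationale.** Morphology can mislead when GSDMD-deficient macrophages are stimulated with nigericin. That ionophore can give them a swollen, necrotic appearance during apoptotic caspase activation, probably by an osmotic action of its own. For that reason, 5 mM ATP is preferable when NLRP3-driven death is judged by shape. Reports of the effect are inconsistent across labs, so anyone adding an NLRP3 arm should test both triggers on their own cells.

Here the only stimulus is etoposide, which damages DNA and is not an ionophore. That source of swelling is absent, and conventional morphological scoring will be applied to the existing movies.

**Procedure.**

1. Code the files so that scorers know neither genotype nor treatment.
2. Select fields by a fixed rule, and track every cell that is PI-negative at baseline. Record any that leave the field.
3. Note the first frame showing sustained shrinkage, fragmentation, swelling, reporter signal or PI uptake. Use the same fluorescence thresholds for both genotypes.
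4. Assign apoptosis to cells that shrink and fragment while excluding PI, with the reporter appearing before the dye. Later PI uptake is secondary necrosis and does not change the assignment.
5. Assign primary lysis to cells that swell and admit PI without earlier apoptotic changes. Reporter signal arriving with PI does not make them apoptotic, as pyroptotic cells also become positive.
6. List cells with conflicting features as ambiguous. Count cells that bleb briefly and recover as alive.
7. Divide each category by the number of cells tracked, and show vehicle wells alongside treated wells.
8. Have a second scorer repeat a random subset, and report their agreement.

**Reporting.** Each mouse will count as one biological replicate. We will present the differences between genotypes in apoptotic and lytic fractions with confidence intervals, together with the ambiguous fraction and the times to death.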